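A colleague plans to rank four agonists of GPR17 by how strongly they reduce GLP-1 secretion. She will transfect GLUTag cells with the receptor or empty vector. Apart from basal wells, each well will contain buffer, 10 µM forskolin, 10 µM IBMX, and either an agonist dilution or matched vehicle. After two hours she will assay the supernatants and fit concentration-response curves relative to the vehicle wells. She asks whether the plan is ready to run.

Normalise each agonist well to the forskolin/IBMX-plus-vehicle wells from the same transfection, just as she proposes. The calculation is 100 × secretion with agonist ÷ secretion with stimulus alone, and that denominator is valid here.

This background causes trouble when YM-254890 is added to test Gq dependence. That inhibitor lowers forskolin/IBMX-stimulated secretion in GLUTag cells on its own account, so its action can be confused with the receptor's. None of her wells contains a Gq inhibitor, and the suppression therefore cannot arise. Moving to PMA, the stimulus used to avoid it, would only cost her sensitivity, because agonist-driven inhibition through GPR17 is marginal with PMA.

The ordinary checks are enough. She should see that stimulation lifts secretion clearly above basal, keep the solvent concentration equal across dilutions, and use the empty-vector cells to spot effects that don't depend on the introduced receptor. She can then compare the fitted potency and maximal inhibition of the four compounds. The plan should go ahead as written, with forskolin/IBMX.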